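Growth-inhibition assays are meant to show which vaccine raises the most potent antibodies against a parasite. Yet two batches of rabbits given an identical vaccine can yield antibodies of different potency, for unknown reasons. Variation within either batch gives no warning, so a batch difference can pass for a vaccine difference.

Protein simulators face a related difficulty when ranking force fields, their models of atomic interactions. Repeated runs on one protein may clearly favour a model that loses on the next protein. In both cases, the error bar was calculated with an influential factor held constant, and says nothing about changing it.

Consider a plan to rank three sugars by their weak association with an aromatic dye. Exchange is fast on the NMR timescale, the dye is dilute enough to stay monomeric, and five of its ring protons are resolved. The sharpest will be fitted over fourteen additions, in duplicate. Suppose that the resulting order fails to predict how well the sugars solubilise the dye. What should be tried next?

The sharpest proton corresponds to the single rabbit batch or the single protein. Further duplicates would narrow its interval without showing whether another proton orders the sugars differently. Such reversals occur in weak-binding titrations, though their cause is uncertain and they can only be suspected for this dye. It would be premature to conclude that binding and solubilisation are unrelated.

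The cases differ in one useful respect. Another protein is a legitimate new test, whereas another proton may carry almost no information. Small or nearly linear shifts often produce extreme Kd values, so a plain average is unsafe.

Fit the five protons individually to see which curves are large and saturating. If those agree, rank the sugars by a shared Kd, which favours the larger shifts, and display the per-proton spread. If they conflict, list their apparent constants separately. Recalculate the ranking five times, omitting a different proton each time, and take any important order that survives to an independent binding method.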